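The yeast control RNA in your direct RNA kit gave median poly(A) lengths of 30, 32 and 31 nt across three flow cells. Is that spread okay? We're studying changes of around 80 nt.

Yes, that spread is fine. The yeast enolase control has a tail of about 30 nt, so your medians are where they should be, and 2 nt between flow cells is negligible against an 80 nt change.

Go ahead with your samples, keeping the kit chemistry, basecaller version and tail calling settings the same. Biological variation will matter more, so use at least three replicates per condition and avoid preparing each condition as its own batch. Individual reads are noisy, so compare medians per transcript, ideally from 30 or more reads in each sample.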